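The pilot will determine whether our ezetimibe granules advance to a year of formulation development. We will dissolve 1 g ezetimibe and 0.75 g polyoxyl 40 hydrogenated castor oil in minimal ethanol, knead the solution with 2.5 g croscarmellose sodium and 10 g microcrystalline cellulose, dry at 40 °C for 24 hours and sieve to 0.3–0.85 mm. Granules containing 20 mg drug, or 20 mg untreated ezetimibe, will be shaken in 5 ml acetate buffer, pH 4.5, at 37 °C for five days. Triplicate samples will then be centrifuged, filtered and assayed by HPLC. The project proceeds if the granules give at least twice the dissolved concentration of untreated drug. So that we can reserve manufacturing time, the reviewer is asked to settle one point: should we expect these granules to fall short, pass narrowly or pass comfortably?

We should first ask what five days of shaking measures. A very short test would reward fast wetting and any amorphous drug, while a long one lets supersaturation collapse as ezetimibe crystallizes, probably as its hydrate. We are at the long end, so we should give those advantages no credit. That might suggest failure, unless something in the granules changes the equilibrium itself.

The surfactant can. With 20 mg of drug we bring in 15 mg of it, giving 3 mg/ml in our 5 ml. In a large dissolution vessel it would be diluted until it did little beyond wetting, but here we have about ten times a typical critical micelle concentration of 0.3 mg/ml. Micelles hold drug at equilibrium, so their contribution survives the wait.

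Is it enough? If we take a typical ezetimibe solubility of 1 to 2 µg/ml, doubling requires our roughly 2.7 mg/ml of micellar surfactant to carry less than 0.1% of its weight in drug. Loadings of around a percent are ordinary for lipophilic drugs, so we have a wide margin.

Could the solids take that away? We also add 200 mg of cellulose and 50 mg of croscarmellose, but these hydrophilic materials would have to remove about 90% of the surfactant to abolish the micelles, which is unlikely. Their swelling mainly reduces the liquid we can recover. Ezetimibe is un-ionized at pH 4.5, so small pH shifts won't matter, and at 4 mg/ml neither arm will run out of solid drug. Ordinary centrifugation and filtration leave micelles in the sample, so HPLC will count their cargo.

We should expect the granules to pass comfortably, probably by tenfold or more, and reserve the manufacturing time. We can be confident of clearing twofold, though less so of the exact multiple.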